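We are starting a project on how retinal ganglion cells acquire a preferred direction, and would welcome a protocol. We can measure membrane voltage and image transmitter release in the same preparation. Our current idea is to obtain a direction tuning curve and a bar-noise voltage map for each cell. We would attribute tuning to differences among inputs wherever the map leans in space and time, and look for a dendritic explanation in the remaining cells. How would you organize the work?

I would make receptive fields of single inputs the central measurement. A leaning voltage map detects a gradient in excitatory center kinetics. In simulated ganglion cells, however, input size and surround differences also generate selectivity, and they leave that map without a distinctive feature. Center size is almost as powerful as kinetics, and inhibitory differences go unmarked too. Your remaining cells could thus owe their tuning entirely to their inputs. Even a leaning map can have a spatial gradient alongside it.

Since that evidence comes from models, first find out what your preparation lets you resolve. In a few cells, determine the preferred direction and image glutamate release where preferred motion enters and leaves the arbor. Keep each region small to avoid pooling terminals. Repeat flashes and bar noise, and judge differences in width, surround and time course against trial-to-trial variability.

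Once the resolution is adequate, sample along the whole axis. Start from settings that serve in simulation, namely 20 µm bars, each independently black or white, redrawn every 20–200 ms. Present them at right angles to the preferred axis, then at other angles to distinguish overall size from elongation. Stop when the two halves of the data give the same estimates.

For every input, form onset-aligned averages in 20 ms bins. The central position gives its kinetics, and the slice at peak response gives its spatial profile. Regress each property against axial position, with cell and animal accounted for.

Then try adding the fitted inputs together to predict motion trials you have held back. Calculate ΣR(θ)cos(θ)/ΣR(θ) for prediction and data, using peak response R at each angle θ from preferred. Where the responses agree, make one property uniform at a time to estimate what it contributes.

Where the excitatory fields match, examine inhibition, synaptic weights and inputs that arrive already tuned. Hold off on assigning any cell a dendritic explanation until you have looked at its inputs.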